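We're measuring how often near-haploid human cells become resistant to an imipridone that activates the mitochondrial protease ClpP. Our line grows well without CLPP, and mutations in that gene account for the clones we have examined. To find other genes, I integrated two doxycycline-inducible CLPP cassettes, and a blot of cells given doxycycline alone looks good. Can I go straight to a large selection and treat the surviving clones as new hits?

Run a small selection beside the parental line first, and allow for no drop in frequency. ClpP works as an oligomer, so a missense allele that spoils assembly can tie up the protein made by your intact copies.

Repeat the blot in both lines during imipridone treatment, with and without doxycycline. Your present blot would miss any drug induction of native CLPP. Mutating whichever copy supplies most protein during treatment should give the greatest resistance, while weaker copies may give partial resistance. I am extrapolating from limited bacterial evidence, so sequence all three copies separately before calling any clone a new hit.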